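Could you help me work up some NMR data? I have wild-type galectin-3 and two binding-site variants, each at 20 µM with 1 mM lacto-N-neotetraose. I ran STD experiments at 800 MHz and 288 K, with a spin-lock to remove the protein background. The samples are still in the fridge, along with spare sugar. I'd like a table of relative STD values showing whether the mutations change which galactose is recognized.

Hold the table until you know that both galactoses remain observable with each protein. Binding can exchange-broaden a residue beyond detection, especially at high field, and your spin-lock suppresses broad lines further. A normalized table would misrepresent that loss as a switch to the other galactose.

1. Record the spare sugar at 1 mM in the same buffer, at 800 MHz and 288 K. Label any already broad signals undetermined.

2. Acquire off-resonance spectra of all three mixtures without the spin-lock. Overlay each on the sugar alone, checking every assigned peak's width and height.

3. For proteins causing no marked selective broadening, tabulate (I_off − I_on)/I_off, normalized to the strongest proton.

4. For any protein that severely broadens particular protons, omit the whole percentage column. Enter "probably involved, STD unmeasurable" for those protons, and note which others show clear STD.

5. Compare that protein with the others qualitatively. One broadened galactose and one with strong STD suggest that both participate.

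You can test the interpretation by adding lactose as a competitor, which should sharpen the affected lines.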